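Proton NMR is meant to tell gut researchers how much of each metabolite a stool sample holds, from the area under its peak. But extracts can carry a broad underlying signal, probably from residual large molecules, which swells those areas. Comparison with ultrafiltered portions reveals the excess. More generally, a crisp peak is no proof that only one substance lies beneath it.

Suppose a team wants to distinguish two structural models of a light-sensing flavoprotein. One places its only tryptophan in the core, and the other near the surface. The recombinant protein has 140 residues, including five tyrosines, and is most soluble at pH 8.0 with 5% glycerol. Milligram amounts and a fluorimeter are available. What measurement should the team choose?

Whatever it chooses, it will be reading one part of a sample against the glow of all the rest, and overlap quietly adds to the target's share. The obvious method is to excite at 295 nm and locate the emission peak. Yet near pH 8, some protein tyrosines become tyrosinate, which absorbs at that wavelength and emits at 340-345 nm. Lying under the tryptophan band as the NMR background lies under a metabolite, it could falsely favour the surface model.

No filter can separate residues of one chain, so the revealing comparison has to be made genetically. Before trusting peak position or quenching, the team should replace the tryptophan and record that variant with concentration, pH and settings unchanged. Negligible emission permits the usual analysis. Substantial emission probably means tyrosinate, and subtracting it is only approximate. In that case, the team should introduce 7-azatryptophan and excite at 310 nm, making sure that the protein still functions and that only labelled samples give a band near 380 nm.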